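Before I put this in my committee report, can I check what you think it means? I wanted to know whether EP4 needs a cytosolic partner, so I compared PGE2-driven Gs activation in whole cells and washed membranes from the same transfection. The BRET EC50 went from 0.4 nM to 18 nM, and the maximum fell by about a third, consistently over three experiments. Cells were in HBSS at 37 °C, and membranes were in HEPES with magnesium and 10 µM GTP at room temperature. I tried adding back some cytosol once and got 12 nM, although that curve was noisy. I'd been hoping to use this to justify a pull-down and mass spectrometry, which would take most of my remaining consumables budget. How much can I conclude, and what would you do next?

You can conclude that PGE2 is about 45-fold less potent in your membrane assay, but not that EP4 needs a cytosolic partner. Disrupting cells can lower EP4 affinity roughly 10 to 30-fold, for unknown reasons, though not necessarily in every system. Temperature, buffer, nucleotides and loss of Gs during washing could also contribute, and one noisy 12 nM curve isn't a rescue.

I'd hold off on mass spectrometry. First run both preparations at the same temperature in matched buffer, then titrate GTP from 0.1 to 100 µM, with and without 1 µM GDP, checking that responses reach a plateau. Much of the gap may persist. If so, check for affinity loss with antagonist Schild plots in both preparations, and compare concentrated, desalted cytosol with heated cytosol and buffer in three experiments. Reproducible, heat-sensitive rescue would justify the pull-down.

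For the report, write: "PGE2 potency and maximal response were lower in washed membranes. Membrane disruption may have reduced affinity. Matched conditions and cytosol add-back will test whether a soluble factor contributes."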